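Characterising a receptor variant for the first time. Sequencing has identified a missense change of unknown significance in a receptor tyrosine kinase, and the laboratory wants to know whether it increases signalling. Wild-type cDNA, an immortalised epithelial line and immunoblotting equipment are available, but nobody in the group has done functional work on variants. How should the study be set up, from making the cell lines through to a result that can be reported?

Compare stable lines expressing the variant and wild type at similar levels, and measure receptor phosphorylation with and without ligand. Introduce the change by site-directed mutagenesis and sequence the whole plasmid. Include empty vector, a kinase-dead receptor and a known activating mutant, which makes a negative result interpretable.

With biosafety approval, transduce by lentivirus at a multiplicity of about 0.3, because overexpression alone can activate these receptors. Select three independent pools per construct, check expression and freeze early stocks. Transient transfection is a quicker pilot, but expression is harder to match.

Starve cells of serum and growth supplements overnight, then give no ligand, a low dose or a saturating dose (typically 1 and 50 ng/ml) for ten minutes. Lyse on ice with protease and phosphatase inhibitors. Blot about 20 µg for phosphorylated and total receptor, ERK and AKT, blocking in BSA. Establish these conditions on the controls first.

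Quantify unsaturated bands as phosphorylated over total protein, treating each pool as one replicate. Confirm any increase by reversing it with a selective inhibitor, and test growth without added growth factors whatever the blot shows. If only growth increases, repeat the blot after about a week in that medium, with and without ligand. A short pulse can miss activating ERBB4 variants, though whether this extends to other receptors is uncertain.

Report the fold change over wild type with a confidence interval, alongside expression levels and controls. If only the positive control shows an increase, report no gain of signalling under these conditions, which does not establish that the variant is benign.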